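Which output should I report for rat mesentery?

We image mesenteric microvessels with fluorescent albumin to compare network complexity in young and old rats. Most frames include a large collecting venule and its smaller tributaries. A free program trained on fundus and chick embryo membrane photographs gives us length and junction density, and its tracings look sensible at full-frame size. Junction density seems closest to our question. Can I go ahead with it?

Only after you have looked closely at those collecting venules. On unfamiliar fluorescence images, such a program can fill one broad vessel with imaginary small ones and register the same junction several times. In skinfold chambers, that can inflate counts around tenfold without spoiling length or the general look of the tracing. The evidence is limited and errors vary by tissue, so mesentery needs its own check.

Settle whether you include capillaries. Then crop the broadest vessels from both age groups, add an area of fine vessels, and mark the forks yourself before seeing the program's version. Enlarge its tracing and look for a single line down each venule and a single marker at each tributary. Keep separate totals for junctions invented inside vessels, duplicates, artifacts and misses.

Next, compare automated/manual ratios between ages on those same crops. If older rats have wider venules, they could seem to have more complex networks for that reason alone. Frequent or age-dependent false junctions call for hand counting, retraining, or reporting length once you have validated it.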